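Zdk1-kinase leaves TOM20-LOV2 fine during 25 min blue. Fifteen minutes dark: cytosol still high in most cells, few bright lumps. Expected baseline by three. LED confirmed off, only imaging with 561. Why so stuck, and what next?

My best bet is that the anchor has aggregated, given the lumps. Plain TOM20-LOV2 tends to clump and can release normally yet recapture poorly, however fast LOV2 resets. Whether that applies with your kinase needs checking, as the fusion itself could also aggregate. A slow LOV2 variant is the other main suspect, since V416L takes many minutes to recover and V416I is also slower than wild type.

1. Check the LOV2 sequence, and swap to wild type if needed.
2. Give fresh cells a 30 second pulse. Fast recovery implicates prolonged release, while slow recovery suggests the anchor or variant.
3. Overlay the lumps with a far-red mitochondrial marker. Lumps outside mitochondria suggest cargo aggregates, so lower expression and try a strictly monomeric fluorophore or longer linker. If they are mitochondrial, reduce anchor expression and insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Image moxBFP last, since its excitation activates LOV2.
4. Run kinase-dead and kinase-free Zdk1 for the full 25 minutes. If both recover, kinase activity is probably preventing recapture.

Meanwhile, use dim cells and the shortest release that gives your phenotype. Even with the modified anchor, allow half an hour of darkness, record twice the cells you need, and report those excluded for failed recapture.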